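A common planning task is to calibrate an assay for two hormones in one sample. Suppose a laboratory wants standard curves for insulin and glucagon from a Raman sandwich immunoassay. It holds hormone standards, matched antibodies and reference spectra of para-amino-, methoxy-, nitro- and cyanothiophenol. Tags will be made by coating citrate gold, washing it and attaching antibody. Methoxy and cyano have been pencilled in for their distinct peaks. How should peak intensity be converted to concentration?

Each intensity comes from captured gold tags, so calibration depends on tags surviving preparation as dispersed particles. Thiols displace charged citrate, and electron donors such as methoxy, although polar, invite aggregation and erratic signals. Distinct peaks cannot compensate for this.

First rank the reporters by Hammett σp, then take the most positive resolvable pair, here nitro and cyano, which better preserve surface charge. Because the ranking is approximate, verify that washed tags retain the colour and absorbance of washed uncoated gold. Then fit intensities at 1336 and 2225 cm⁻¹ against the standards and interpolate the unknowns.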